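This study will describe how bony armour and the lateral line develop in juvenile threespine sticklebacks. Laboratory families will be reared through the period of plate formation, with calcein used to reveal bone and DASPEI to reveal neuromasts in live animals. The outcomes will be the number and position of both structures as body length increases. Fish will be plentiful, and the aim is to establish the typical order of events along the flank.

**Data sources.** Neuromast curves will use only fish receiving their first DASPEI stain. Restaining the same juveniles would be more economical, but it makes neuromast labelling unreliable over time, so a blank position could be misread as an absent organ. Support for this is informal, and the outcome varies among laboratories.

Fish of graded sizes will receive 0.2% calcein for 10 minutes, then 0.025% DASPEI for 15 minutes one to two days later, both in zebrafish embryo medium. Each will contribute one record. Plate sequences will come from another cohort, housed singly and given only calcein, weekly.

**Local validation.** A pilot group will receive DASPEI weekly throughout. At every session, its counts and brightness will be compared with those of previously unstained siblings at the same stage, under identical handling, anaesthesia and imaging. A decline confined to the pilot group will implicate restaining.

**Rationale.** Why should repetition spoil the labelling? The cause is unknown, and we cannot assume that weaker dye or longer gaps would prevent it. We will therefore fit neuromast number against length from the single-exposure series.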